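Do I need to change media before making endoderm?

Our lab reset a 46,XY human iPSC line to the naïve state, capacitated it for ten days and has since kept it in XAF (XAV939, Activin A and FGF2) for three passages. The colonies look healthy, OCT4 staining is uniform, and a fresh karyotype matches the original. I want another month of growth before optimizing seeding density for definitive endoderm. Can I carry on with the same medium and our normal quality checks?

Yes, stay with XAF and your usual checks.

The medium becomes a concern for X inactivation when female cells have been reset and capacitated. Their newly silenced X tends to erode faster in XAF despite the ongoing Wnt inhibition, so E8 is preferred, on admittedly limited evidence. In such cells you would watch for the disappearance of XIST clouds and H3K27me3 domains, since XACT can remain on a chromosome that has only just been inactivated.

Your line is 46,XY. Its single X stays active, and there is no inactive X to erode. Changing media for that reason would gain you nothing, and the absence of an XIST cloud would be normal.

Freeze some early vials, feed daily and passage as you have been. Keep up mycoplasma testing, and recheck pluripotency markers and karyotype on your regular schedule. Then run the density series from one batch and read it out with SOX17 and FOXA2. Resetting erases most imprints in either sex, which is worth remembering if you later use these cells for imprinting work.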